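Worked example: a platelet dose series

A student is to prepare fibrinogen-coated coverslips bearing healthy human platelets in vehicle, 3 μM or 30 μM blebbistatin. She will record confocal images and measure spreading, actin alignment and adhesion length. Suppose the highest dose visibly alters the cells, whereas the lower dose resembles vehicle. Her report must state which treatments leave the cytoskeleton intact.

Such images arise as platelets attach, flatten and organize actin into bundles, which myosin II pulls and crosslinks. Vinculin in the adhesions responds to tension. Confocal microscopy records the overall form of these structures but blurs their internal packing.

The two levels of structure respond at different doses. Morphology reveals inhibition only above about 16 μM. Yet 3 μM already lowers actin intensity per bundle width, dims myosin IIA clusters and produces larger vinculin nanoclusters with fewer localizations apiece, with little change in adhesion length. The likely reason is that the remaining myosin activity suffices for shape although pulling and crosslinking are weakened.

To see the difference, stain all groups in one batch and use super-resolution. From τSTED images, calculate cumulative actin intensity along a profile perpendicular to each bundle, divided by bundle width, and find the median intensity of thresholded myosin clusters. From STORM data, obtain vinculin cluster area and localization density with DBSCAN inside adhesions.

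The student should report 30 μM as disruptive, expect loosening at 3 μM, and base her verdict on that dose on these three comparisons with vehicle.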